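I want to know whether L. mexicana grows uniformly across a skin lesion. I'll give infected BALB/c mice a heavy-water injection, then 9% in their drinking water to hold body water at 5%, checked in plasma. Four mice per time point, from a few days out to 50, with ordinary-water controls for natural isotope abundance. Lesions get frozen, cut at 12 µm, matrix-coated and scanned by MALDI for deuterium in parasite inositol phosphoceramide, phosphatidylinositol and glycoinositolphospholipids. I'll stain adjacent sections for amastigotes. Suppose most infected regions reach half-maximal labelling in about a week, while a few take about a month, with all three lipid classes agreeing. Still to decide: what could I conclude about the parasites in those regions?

Deuterium enters these lipids through both growth and replacement, so the first question is whether membrane renewal could hide growth differences. Your half-times correspond to rough rates of 0.10 and 0.023 per day. If renewal were fast everywhere, every region would label quickly. The slow regions instead cap any shared renewal rate at about a quarter of the fast rate. Equal growth would require renewal alone to differ by roughly 0.08 per day across all three lipid classes, which is less likely and would itself mean distinct physiological states.

Unequal label supply is a weaker explanation. Water equilibrates through tissue within hours, far too quickly to create a three-week lag, and your plasma checks cover drift. By day 50, fast regions will be about 99% of the way to plateau and slow ones only about 70%, so use the fast plateau to anchor the fits.

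With amastigotes confirmed in adjacent sections, you could conclude that the lesion is not uniform: most parasites make new membrane about four times faster than those in a few slow-growing or semi-quiescent pockets. A week and a month are approximate lower limits on regional doubling times, since renewal also contributes. The slow pockets could hold uniformly slow parasites or a mixture of dormant and dividing ones.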